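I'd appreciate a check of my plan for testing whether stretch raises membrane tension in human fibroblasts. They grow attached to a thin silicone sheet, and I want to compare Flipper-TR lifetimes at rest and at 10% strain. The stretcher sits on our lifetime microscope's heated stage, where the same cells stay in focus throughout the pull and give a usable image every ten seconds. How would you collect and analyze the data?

Most people would image the living cells before and during stretch, and that is right here. Trouble arises when cells recover before they can be imaged, for example while settling after leaving a chip. That calls for staining alive and fixing promptly, alongside a fixed osmotic control. Your cells are measurable throughout the pull, so go ahead live.

Stain with 1 µM Flipper-TR for 40 minutes at 37 °C. Record several baseline frames, apply the strain, and continue through the hold and release, keeping temperature and laser power steady. Run an unstretched sheet on the same schedule to reveal drift or illumination effects. Finish with a hypoosmotic challenge to confirm that the lifetime rises.

Select the plasma membrane, fit two exponentials, and follow the component carrying most photons. Subtract each cell's own baseline, inspect the maps for local changes, and repeat with independent cultures. A reversible increase is consistent with higher tension, bearing in mind that the probe also senses lipid composition.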